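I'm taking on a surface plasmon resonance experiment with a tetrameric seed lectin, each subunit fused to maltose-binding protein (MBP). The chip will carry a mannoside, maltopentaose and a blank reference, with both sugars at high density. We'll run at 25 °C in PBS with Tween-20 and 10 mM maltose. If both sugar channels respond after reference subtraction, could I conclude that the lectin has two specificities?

I notice that an unwanted interaction is being suppressed by competition, with the advantages on the immobilised side. When the tethered ligand is the tighter one, a concentration that saturates in solution may not suffice. Several sites on one particle probably make matters worse, since one can hold while another lets go.

Each of my tetramers brings four MBPs to a lawn of maltopentaose. The reference has no sugar, so subtraction won't remove their binding, and I could award the lectin a second specificity that it lacks.

On printed arrays, maltose at 10 mM, around 10,000 times its Kd, can fail to keep MBP off maltodextrins. Maltotriose binds about sixfold more tightly and succeeds at 10 mM, with 1 mM in washes. Whether a chip behaves similarly needs checking. I'll put 10 mM maltotriose in both sample and running buffer, to avoid a refractive mismatch, and compare it with maltose using antibody-clustered MBP alone. That control should go flat with maltotriose. As the competitor could also mask real glucan recognition, I'll claim two specificities only if MBP-free lectin binds both channels.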